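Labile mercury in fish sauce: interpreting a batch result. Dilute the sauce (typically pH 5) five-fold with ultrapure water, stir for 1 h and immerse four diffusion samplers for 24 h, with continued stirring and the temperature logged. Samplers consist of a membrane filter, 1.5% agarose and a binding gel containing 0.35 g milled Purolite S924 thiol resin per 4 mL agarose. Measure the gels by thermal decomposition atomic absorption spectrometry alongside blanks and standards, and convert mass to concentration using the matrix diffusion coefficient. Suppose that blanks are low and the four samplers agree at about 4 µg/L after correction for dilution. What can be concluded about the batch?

The obvious reading is that the batch contains about 4 µg/L of labile mercury, meaning mercury that can cross the gel and bind to the resin under the test conditions.

Agreement between samplers would not expose a shared failure of binding, which is worth considering in so salty a sample. Even after dilution, chloride is roughly 1 M and complexes mercury strongly. For it to undo the result, it would have to stop the resin from acting as a sink. Thiols, however, bind mercury far more strongly than chloride does and remain effective at pH 5. Saturation is also remote, since each gel collects roughly tens of nanograms against a capacity many orders of magnitude larger. The matrix diffusion coefficient already allows for transport in the diluted sauce.

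The straightforward reading therefore holds. Report approximately 4 µg/L labile mercury, expressed on the undiluted sauce and measured at five-fold dilution. Total mercury is a separate quantity and may be higher.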